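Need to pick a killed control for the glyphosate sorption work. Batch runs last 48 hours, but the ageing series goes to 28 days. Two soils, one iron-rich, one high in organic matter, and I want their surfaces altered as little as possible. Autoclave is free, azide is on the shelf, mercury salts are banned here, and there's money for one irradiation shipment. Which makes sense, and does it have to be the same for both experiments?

Use the irradiation shipment for both soils, and send enough to cover both experiments. The controls don't have to match, but it helps if you want to compare 48-hour sorption with the aged samples, and gamma generally alters surfaces least of your options. It does release some dissolved organic carbon and ammonium, particularly from organic soil, and can reduce a little iron and manganese.

Send the soils air-dried and sieved, since irradiating dry limits those changes, and ask for about 50 kGy. Double-bag them in single-use portions, include spares, and keep untreated soil from the same batch. Afterwards, use sterile polypropylene tubes, because glyphosate can sorb to glass, and filter-sterilize the glyphosate and background electrolyte.

Autoclaving is the poorest fit because it changes organic matter and can alter the poorly crystalline iron oxides that bind much of the glyphosate. Azide inhibits rather than sterilizes and is unreliable over 28 days. It also adds ionic strength and can interact with iron surfaces. If the shipment is slow, about 0.2 g per litre is a reasonable fallback for the 48-hour runs, with ionic strength matched in the comparison tubes. Keep it away from acid, including when preserving samples, because it releases toxic hydrazoic acid.

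Before the main series, compare irradiated and untreated soil in triplicate over two to four hours, when degradation should be slight. Measure sorption, pH, dissolved organic carbon and phosphate, which competes with glyphosate for sites. If sorption agrees, go ahead. If it shifts, report the offset and compare each ageing series with its own starting point.

Even 50 kGy can leave survivors in dry soil that may regrow during ageing, so first incubate a rewetted portion of each for two weeks and plate it, keeping the plates a week. If anything grows, autoclave that soil's ageing portions once, then recheck sterility and sorption.

For ageing, prepare separate tubes for each date, check sterility by plating at the start and day 28, and measure AMPA alongside glyphosate. A little AMPA with clean plates need not mean contamination, since manganese oxides can degrade glyphosate abiotically.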